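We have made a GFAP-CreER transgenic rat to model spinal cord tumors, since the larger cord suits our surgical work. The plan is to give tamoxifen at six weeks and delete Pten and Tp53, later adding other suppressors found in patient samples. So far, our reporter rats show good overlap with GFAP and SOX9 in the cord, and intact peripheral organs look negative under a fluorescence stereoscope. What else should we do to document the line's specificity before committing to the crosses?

Your most useful addition is a search for labeled endothelium, especially in skin. A stereoscope will miss rare cells, and astrocyte markers cannot identify a vessel's lining.

In mice, a GFAP-CreER driver can hit a small minority of skin endothelial cells. Losing Pten and Trp53 leaves the skin free of vascular lesions, whereas additional loss of Ptpn12 makes angiosarcoma almost universal. Your first cross could therefore look reassuring and tell you little about the next. The evidence is limited to one mouse line, so use this plan to learn whether your rat shares the trait.

1. Give reporter rats the intended six-week regimen, and keep uninduced littermates for comparison.

2. Section the cord and the other organs, however negative they appear. Be sure to take head, extremity and perianal skin, plus the mediastinum, as these are the sites at risk in mice.

3. Run CD31 alongside your lineage markers throughout, starting with skin. Add PROX1 to tell lymphatics from blood vessels.

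4. Spend most of your microscope time on the vessels. Select them in the CD31 channel, then switch to the reporter. Check candidates in confocal stacks with nuclear ERG, because glia and pericytes lie very close to endothelium.

5. Give the percentage of endothelial cells labeled at each site. With no positives among N cells, quote 3/N as the approximate 95% upper limit. You need about 3,000 cells to exclude 0.1%, distributed over sections and animals in case labeling is patchy.

6. If any endothelium is labeled, co-stain CD31 and Cre to look for ongoing expression. Tumors are not inevitable, but check each new genotype for dark skin lesions, which could require euthanasia before cord tumors develop.

7. Examine any vascular mass by histology and test it for recombined alleles by PCR. A malignant, CD31-positive, PROX1-negative tumor points to angiosarcoma. Deleting the same genes with an endothelial driver would then test its origin.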